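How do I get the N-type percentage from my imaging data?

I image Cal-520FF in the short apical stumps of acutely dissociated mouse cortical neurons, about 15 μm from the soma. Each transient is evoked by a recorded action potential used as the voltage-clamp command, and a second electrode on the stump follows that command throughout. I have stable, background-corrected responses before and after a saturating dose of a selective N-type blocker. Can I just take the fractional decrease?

Best answer: Yes. Calculate 1 − drug/control from each cell's peak ΔF/F, then report the mean and its uncertainty across cells.

That calculation can fail when a neuron generates its own spike. In some dendrites, calcium entering through N-type channels activates BK potassium channels. Blocking that entry widens the spike and lets more calcium through other channels, which can hide or even reverse the expected decrease. Such experiments need a local voltage measurement and, if calcium rises or the spike widens early, a retest with BK already blocked. Findings vary between labs, so check for this if you later move to freely firing cells.

Here, your amplifier imposes the waveform, and your second electrode shows that the imaged membrane follows it. Even if the drug removes some BK current, the remaining calcium channels experience the same voltage as before. You have no need for voltage dye or BK pretreatment.

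With selective block and stable responses, you can report the decrease as the approximate N-type share of calcium entry during that waveform.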